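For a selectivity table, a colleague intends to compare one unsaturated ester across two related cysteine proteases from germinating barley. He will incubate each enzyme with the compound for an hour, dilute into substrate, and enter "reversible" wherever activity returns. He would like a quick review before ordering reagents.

One hour could mislead him. Some such esters allow cathepsin L to recover after 1 hour but hardly at all after 12, whereas cathepsin B recovers at both times. His barley enzymes might differ too.

Stability permitting, he should add a 12-hour incubation and divide each final steady rate by an equally aged vehicle control's. Shrinking recovery also occurs with reversible inhibitors, so it warrants prolonged dialysis and mass spectrometry before any label. He should enter "reversible over 12 hours" only where recovery remains substantial and stable.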